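Can a delivery service be broken if every parcel arrives? In yeast it can. A mutant that mishandles the reusable carrier Pex7 still gets proteins into its peroxisomes, since it has many more carriers than it needs. Only when you reduce their number does it fall behind normal yeast. Any generous reserve can do this to a measurement.

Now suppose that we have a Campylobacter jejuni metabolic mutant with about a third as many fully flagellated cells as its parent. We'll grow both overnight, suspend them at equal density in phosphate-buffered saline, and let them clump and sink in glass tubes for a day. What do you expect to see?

You might say a third as much settling. But that assumes output tracks capacity, and with a reserve it doesn't. Think of flagella as the carriers and a clear tube as the delivery. The reserve is only our probable explanation here, but these tubes may well look identical, and you'd call the mutation harmless to clumping.

What can separate such strains is Mueller-Hinton broth with 0.002% Tween-20. Plain broth can miss the defect just as saline does. Perhaps detergent loosens adhesion, though that hasn't been tested. So try it beside the other two, starting at an OD600 of 1.0, and read the top millilitre at 24 hours. By 48, the gap may have closed.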